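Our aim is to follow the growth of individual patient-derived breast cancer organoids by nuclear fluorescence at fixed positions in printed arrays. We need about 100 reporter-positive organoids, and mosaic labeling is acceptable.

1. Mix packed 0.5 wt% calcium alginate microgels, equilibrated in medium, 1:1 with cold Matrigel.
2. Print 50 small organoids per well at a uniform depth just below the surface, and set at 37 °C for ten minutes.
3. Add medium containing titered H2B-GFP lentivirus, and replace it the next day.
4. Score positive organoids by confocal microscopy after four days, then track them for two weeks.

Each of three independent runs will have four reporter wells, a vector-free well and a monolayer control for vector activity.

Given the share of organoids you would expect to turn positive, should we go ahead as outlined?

Four reporter wells of 50 organoids give me 200 per run and 600 overall, so reaching 100 takes about one organoid in six. Because mosaic labeling is acceptable, each needs only a few transduced cells. Even a low rate per cell could meet that target.

My first worry is access. Lentivirus is roughly 100 nm across, and Matrigel can both obstruct it and hold it on heparan sulfate. If these organoids sat deep in a solid dome, I would expect poor labeling. Here, though, half the mixture is packed microgel, and the medium carried between the particles should dilute the Matrigel somewhat. The organoids also lie just below the surface. A particle that size diffuses several hundred micrometers in liquid overnight, so it could be slowed considerably and still arrive.

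Could the alginate take up the virus instead? Its mesh should be too fine to admit much, and its negative charge gives a negatively charged virion little reason to stick. I expect the virus to travel around the microgels. They could also release calcium or draw it from the medium, but equilibration should have settled most of that exchange. Overnight exposure introduces no chelator to dissolve them, so I see no particular threat to the printed positions.

Then I wonder whether a green organoid is really transduced. Vector preparations can carry fluorescent protein from the producer cells, which the vector-free well would not reveal. However, carried-over protein should fade or appear as specks, whereas the score here is nuclear fluorescence after a medium change and several days of expression. Two weeks of tracking will also show whether it persists. The vector-free well covers autofluorescence, and the monolayer will help distinguish an inactive stock from poor delivery.

Mosaic labeling does mean that green nuclei represent only part of each organoid, but the outline already accepts that, and fixed positions preserve each organoid's identity.

I would expect a substantial share to turn positive, plausibly more than half. I am unsure of that figure because patient lines differ in susceptibility, but fairly confident of clearing one in six. I would go ahead as outlined.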